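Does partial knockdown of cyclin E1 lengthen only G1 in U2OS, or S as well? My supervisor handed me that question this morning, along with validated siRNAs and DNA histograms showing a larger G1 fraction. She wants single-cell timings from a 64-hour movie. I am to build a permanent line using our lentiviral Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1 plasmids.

I need control cells that cycle normally, or a knockdown delay will be hard to interpret. The quick route of packaging everything and collecting Maroon-positive cells puts that at risk, since U2OS can proliferate poorly with stable lentiviral H1-Maroon1. The other three colors already separate G1, S and G2.

My first task is thus an EcoRI deletion of the fusion, with the sites confirmed beforehand and the religated junction sequenced afterward. I will add SV40-driven resistance at the MluI sites, neomycin for SLBP and hygromycin for Geminin/Cdt1. Selection will run for four to seven days, starting near 200 µg/mL G418 and 150 µg/mL hygromycin, subject to kill curves.

I will wait at least 48 hours after passaging and sort along the cycling trajectory. The Geminin-low cells glowing most strongly in both Cdt1 and SLBP go to waste. They are often quiescent or senescent and could mimic my expected phenotype.

How much the fusion slows cells is not well established. Before using any siRNA, I will run growth curves beside parental U2OS and a 64-hour pilot.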